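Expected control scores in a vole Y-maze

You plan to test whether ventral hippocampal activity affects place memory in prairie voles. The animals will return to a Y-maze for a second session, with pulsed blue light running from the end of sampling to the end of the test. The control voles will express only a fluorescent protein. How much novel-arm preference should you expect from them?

Do not count on any. Retested mice lacking opsin drop to chance with 20 Hz blue ventral hippocampal light during the delay and test, probably owing to the light. Voles may do likewise, leaving no deficit to find at any sample size. Scores from sample-phase stimulation cannot settle this.

Give tethered, opsin-free voles your planned maze history, then run your schedule with laser-on and laser-off groups together. Continue only if the laser-on group spends clearly over 50% of goal-arm time in the novel arm, and calculate power from that margin. Otherwise, redesign.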